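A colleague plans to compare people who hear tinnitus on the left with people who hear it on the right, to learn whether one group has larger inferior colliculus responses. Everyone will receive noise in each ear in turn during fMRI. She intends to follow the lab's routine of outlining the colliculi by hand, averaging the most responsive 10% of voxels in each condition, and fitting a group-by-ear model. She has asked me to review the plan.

Running the familiar pipeline once is what nearly anyone would do, but it cannot show how much of the answer belongs to the pipeline. When people with one-sided tinnitus are compared with controls, a larger response found by her routine can lose its significance under a template outline and fixed voxels. That has not been established for a contrast between two tinnitus groups, so she should test it.

My main concern is the outline, which likely outweighs the voxel rule. Replacing it moves the measured left colliculus response for tinnitus on either side. The shifts might cancel between her groups, but she should not count on that. Simply moving to the template would settle nothing, as there is no telling at present which outline is more faithful. I recommend four amendments.

First, she should pick a voxel rule to hold steady. One reasonable option uses each person's F-test of every sound condition against silence, takes the outline's top 10% of voxels, and reports percent change from their baseline. With 2 mm voxels, roughly three will remain in each template colliculus.

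Second, she should have the hand outlines drawn by someone who does not know the tinnitus side, and extract responses with both those and the template. The voxel rule and group-by-ear model must stay the same.

Third, she should plot the two between-group differences with their confidence intervals, for each colliculus. A changed significance verdict can hide an almost unchanged effect. Close estimates with narrow intervals justify calling the result robust to these outlines. Failing that, she should publish both and mark the finding as provisional.

Fourth, she should keep the outline fixed and repeat that comparison between the single voxel set and her usual per-condition sets. A clear mismatch at either stage should be described as method-dependent.

None of this needs more scanner time. I support the plan with these amendments, with a firm claim about tinnitus side reserved for a difference that withstands both changes.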